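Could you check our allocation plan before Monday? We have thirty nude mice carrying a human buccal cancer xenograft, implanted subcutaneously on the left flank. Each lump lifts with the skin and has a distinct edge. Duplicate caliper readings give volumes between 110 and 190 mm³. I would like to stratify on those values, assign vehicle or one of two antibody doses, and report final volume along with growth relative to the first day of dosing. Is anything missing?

Your plan is sound, and the readings you have will serve as baselines. The detail I checked was where the grafts are growing. Early tumors inside the cheek cannot be gripped separately from the surrounding muscle, so readings in your range may be largely normal tissue, which spoils both strata and ratios. Your grafts are distinct flank lumps that lift clear of the body wall, so that source of error is absent.

1. Work out length × width²/2 for each reading and average the duplicates.
2. Rank the mice by volume and divide them into ten consecutive sets of three.
3. Within each set, randomly assign one mouse to each arm.
4. Measure two or three times weekly with the treatment labels coded, using light, consistent pressure and observing your humane endpoints.
5. Compare final volumes with baseline as a covariate, and show relative growth as you proposed.

You will still have the ordinary imprecision that comes from skin thickness and irregular shape, but that gives you no reason to delay Monday's allocation.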